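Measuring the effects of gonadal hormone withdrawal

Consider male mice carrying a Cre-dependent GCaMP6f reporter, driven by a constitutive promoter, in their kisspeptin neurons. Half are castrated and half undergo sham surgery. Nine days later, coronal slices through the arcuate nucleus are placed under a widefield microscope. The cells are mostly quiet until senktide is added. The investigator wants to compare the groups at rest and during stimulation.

The customary approach is to set the illumination on a sham slice and leave it there, which risks saturating the camera when tissue from castrated mice responds. Expect that tissue to be several times brighter at rest and to respond more strongly to senktide. The extra brightness can occur with apparently similar indicator protein and no rise in spontaneous event frequency. Altered resting calcium is a plausible explanation, but establishing it requires calibrated ratiometric or lifetime measurements.

Begin by piloting the strongest stimulus in both groups. The evidence comes from one reporter line within roughly three weeks of surgery, so check the magnitude on your own rig.

To compare resting brightness, image all slices at one nonsaturating setting and subtract background. For event recording, change illumination if necessary while keeping exposure and gain fixed. Match baseline histograms, starting with the 90th percentile below about 30% of the available range. Sham slices may need almost full power, and the others only a small fraction. Record the power and confirm that peaks remain unsaturated.

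Finally, calculate ΔF/F0 = (F − F0)/F0, bearing in mind that higher resting fluorescence, F0, shrinks an identical absolute response.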